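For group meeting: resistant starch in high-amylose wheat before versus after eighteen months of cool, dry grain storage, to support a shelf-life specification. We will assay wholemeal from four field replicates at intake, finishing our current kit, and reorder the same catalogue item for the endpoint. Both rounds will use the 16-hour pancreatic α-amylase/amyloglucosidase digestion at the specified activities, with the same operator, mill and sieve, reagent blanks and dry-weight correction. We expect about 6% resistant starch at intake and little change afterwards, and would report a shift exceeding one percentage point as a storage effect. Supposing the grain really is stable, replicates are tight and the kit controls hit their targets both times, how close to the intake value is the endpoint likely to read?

With stable grain, any difference must come from the measurement. The same operator, mill and sieve limit changes in handling and particle size, dry-weight correction removes dilution by moisture, and blanks remove reagent glucose. Tight replicates make random error small, but cannot reveal a bias shared by a whole round.

The kit does change, and an order placed eighteen months later will probably come from another lot. Using the specified activities matches α-amylase and amyloglucosidase. However, pancreatic α-amylase is generally a crude preparation that also contains proteases and lipase, whose levels are not fixed by its amylase units.

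Those activities can matter in wholemeal, where starch granules are partly enclosed in protein and accompanied by protein inhibitors of α-amylase. Over 16 hours, proteolysis can expose granules and may relieve inhibition. A lot richer in protease would therefore tend to digest more starch and give a lower resistant starch value, while a poorer lot would give a higher one. The long incubation does not guarantee convergence, because high-amylose starch is still being slowly digested when the reaction stops.

The kit controls would exclude this effect only if they responded to protease as this wholemeal does. An isolated starch or a different food matrix could hit its target with both lots while the wheat shifted.

The remaining question is size. If the wholemeal contains roughly 60% starch, 6% resistant starch means that 54 g per 100 g is digested. Changing that to 53 or 55 g, only about 2% in relative terms, moves the result by a full percentage point. The actual lot effect is unmeasured and could be small, but little is needed to reach the reporting threshold, and it would be indistinguishable from storage.

The endpoint therefore cannot be relied on to fall within one point of intake. Stable grain could plausibly read a point or more away in either direction. The plan should be to seal intake grain from each field replicate at −80 °C, where change should be minimal, then mill and assay it alongside the stored grain using the new kit. The one-point criterion should be applied to that same-run difference.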